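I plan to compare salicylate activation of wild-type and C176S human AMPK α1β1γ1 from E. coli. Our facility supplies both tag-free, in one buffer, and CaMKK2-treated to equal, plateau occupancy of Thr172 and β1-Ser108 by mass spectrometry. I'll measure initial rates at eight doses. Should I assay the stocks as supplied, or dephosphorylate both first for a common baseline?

Interference from tags is a common concern, but yours will be gone. What catches my eye is the use of one mutant to isolate one function, since shared parts can make a second function fail unnoticed. Removing all the aromatics from TDP43's disordered segments overstates the need for droplets because two of them aid splicing separately.

For that to happen here, the proteins would have to enter the assay differently modified. Untreated ones do: wild-type is about 60% autophosphorylated on Ser108, which stabilises the salicylate pocket, while C176S has none detectable.

The mutant remains activatable, though, and CaMKK2 treatment lets it autophosphorylate that site. Your stocks will already be matched at both positions, so a phosphatase would only add handling. Assay them as supplied, at equal enzyme concentrations, and compare the two dose curves directly.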